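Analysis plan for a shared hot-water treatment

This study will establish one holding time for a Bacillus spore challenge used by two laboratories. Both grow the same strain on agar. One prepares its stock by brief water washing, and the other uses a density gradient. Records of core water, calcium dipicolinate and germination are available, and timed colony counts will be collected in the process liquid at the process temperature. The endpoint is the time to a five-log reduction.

Kill times will be estimated separately for each cleanup procedure. Briefly washed spores, particularly from agar, tend to survive wet heat longer than purified spores, so a pooled estimate could leave the first laboratory's challenge undertreated. Similar core water, calcium dipicolinate or germination will not justify pooling, since resistance can differ without them changing.

At least two independent harvests will each be split between the procedures, with starting counts, cold storage and preheating held equal. For every fraction, we will plot log10(N/N0), the log of the surviving proportion, and record when it crosses −5. We will calculate D = −1/slope and report 5D only where the whole range is linear. Runs that stop short will be repeated with longer exposures.

Differences will be reported within each harvest. Prior evidence is limited and mostly concerns 90–93 °C, so we will assume no conversion factor and make no claim about autoclave temperatures.

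The shared hold will be the longest five-log time plus heating lag and a batch allowance. Acceptance will require a demonstrated five-log kill of that same preparation at the coldest point of the load.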